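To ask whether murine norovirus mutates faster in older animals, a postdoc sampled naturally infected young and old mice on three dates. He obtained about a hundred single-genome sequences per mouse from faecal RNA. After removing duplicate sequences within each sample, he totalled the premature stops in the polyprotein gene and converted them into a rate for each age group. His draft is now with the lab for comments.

Removing duplicates sample by sample leaves two problems. A stop that persists across dates still counts repeatedly, and discarding identical intact genomes shrinks the denominator. Both inflate the rate. Defective genomes can be propagated, so longer persistence in one age group could pass for faster mutation.

Restore all sequences, then screen for APOBEC3-type guanine-to-adenine editing at tryptophan codons. Any editing targets need their own rate, and their repeats should be merged only with evidence of shared descent.

Across the remaining sites, pool each mouse's three dates and score each position and substitution once, even if the genomes differ elsewhere. A hundred genomes will hardly ever contain the same polymerase-generated stop twice by chance. Different mice and clearly different founder lineages contribute separate events.

For each age group, divide three times the event count by the possible stop-creating substitutions summed over every scored genome. This assumes equally likely substitutions. Show exact Poisson intervals, the repeats and the unmerged rates. Around ten events leave roughly twofold uncertainty, so a modest age difference would be inconclusive.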